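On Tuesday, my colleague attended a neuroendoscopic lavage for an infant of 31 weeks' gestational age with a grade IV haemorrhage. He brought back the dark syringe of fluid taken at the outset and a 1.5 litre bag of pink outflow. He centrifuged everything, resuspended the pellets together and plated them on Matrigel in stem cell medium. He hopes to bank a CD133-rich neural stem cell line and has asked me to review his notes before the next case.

The step to change is combining the pellets. That dark syringe, drawn ahead of irrigation, was his best material. Grown alone, such fluid typically reaches roughly two thirds CD133-positive cells by passage 3, while irrigation outflow reaches around a quarter despite its volume. His mixture will probably be less pure than the syringe alone would have been.

Next time, he should spin and plate the pre-irrigation syringe by itself and keep the bag's cells in another flask. These expectations are provisional, and staining both flasks at passage 3 will let him check them.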